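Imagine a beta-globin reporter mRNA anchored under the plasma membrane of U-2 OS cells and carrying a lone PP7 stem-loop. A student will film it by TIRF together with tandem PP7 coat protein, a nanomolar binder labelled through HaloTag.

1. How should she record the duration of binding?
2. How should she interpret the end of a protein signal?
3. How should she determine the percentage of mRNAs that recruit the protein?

Visits in this system average only about 3.6 s despite the tight affinity, so infrequent frames miss most of them.

1. She should label sparsely, use 100 ms exposures, check that visits cover several frames and analyse unfiltered on-times.

2. It is mainly dissociation. She should verify that the RNA remains, that dwell is steady across laser powers and that a weaker loop shortens it.

3. She should record separately, every 2 s for 5 min, and count mRNAs with at least one colocalisation lasting 8 s or more, accepting the threshold if no-loop controls score near zero.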